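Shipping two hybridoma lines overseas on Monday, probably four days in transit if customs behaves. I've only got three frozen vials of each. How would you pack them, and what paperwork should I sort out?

Send one vial of each on dry ice, keeping two, and expand one at home to replenish your stock. Seal the vials in a leakproof secondary container with absorbent, inside a vented insulated box with 15 to 20 kg of dry ice. Book a courier that replenishes it during customs holds, or hire a nitrogen dry shipper if long delays are likely.

Label the box UN1845, Class 9, with the dry ice weight. Have your trained shipper confirm whether the cells are exempt or need UN3373 or UN3245.

You'll need an air waybill, customs invoice, any transfer agreement, and a declaration covering species, noninfectious status and bovine serum origin, ideally with mycoplasma results. Ask the recipient today about import permits and veterinary certificates, and postpone if those aren't ready by Monday.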